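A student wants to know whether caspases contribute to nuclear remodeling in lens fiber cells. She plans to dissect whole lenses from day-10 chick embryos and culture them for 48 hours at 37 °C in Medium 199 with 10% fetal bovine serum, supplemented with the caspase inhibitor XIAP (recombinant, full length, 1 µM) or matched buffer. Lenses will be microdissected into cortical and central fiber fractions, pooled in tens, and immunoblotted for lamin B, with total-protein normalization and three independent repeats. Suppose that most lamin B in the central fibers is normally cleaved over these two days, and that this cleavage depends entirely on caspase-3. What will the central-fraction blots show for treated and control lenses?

XIAP is a protein of roughly 57 kDa that normally acts in the cytosol, and here it is simply added to the medium. Could it reach caspase-3 in the central fibers? Some may diffuse through the capsule, but it must then pass between tightly packed cells and cross a plasma membrane. It has no delivery tag or carrier, gap junctions pass only molecules up to about 1 kDa, and any endocytosed protein would mostly be degraded. Even 1 µM for 48 hours will leave essentially none where it is needed.

Treated and control blots will therefore look alike. Both will show weak full-length lamin B, near 68 kDa, and a cleavage fragment of roughly 45 kDa if it persists and the antibody recognizes it. This would wrongly suggest that caspases are dispensable.

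She should use a cell-permeable inhibitor such as Q-VD-OPh or Z-DEVD-FMK against a vehicle control, and confirm that caspase activity falls in the central fraction. With effective inhibition, full-length lamin B should be preserved.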